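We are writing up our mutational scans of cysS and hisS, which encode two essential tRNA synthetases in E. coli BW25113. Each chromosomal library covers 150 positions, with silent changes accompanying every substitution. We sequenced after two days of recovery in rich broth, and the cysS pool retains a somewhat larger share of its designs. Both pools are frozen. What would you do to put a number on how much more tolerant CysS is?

I would first establish whether the gap survives further growth. Two days may leave nonfunctional variants in both pools, and cysS could merely be losing them more slowly.

1. Regrow both pools overnight and keep a baseline sample.
2. Passage each in triplicate, staying at or below OD600 0.5 and transferring around 1,000 edited cells per variant.
3. Track generations as the running sum of log2(final OD/starting OD). Sequence the baseline and generations 5, 10 and 15 equally deeply, requiring the accompanying silent changes.
4. Chart the share of edits below roughly ten reads. Stop only when both genes have reached a plateau. Fifteen generations is not established for every gene, so be ready to continue.
5. At that shared endpoint, divide each gene's remaining substitutions by its designed total. The difference between those fractions is your number.

Include each gene's drop from day two in the paper. Use the time course to flag declining variants, since passaging can remove slow but viable ones, and check that independently built libraries give the same ordering.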